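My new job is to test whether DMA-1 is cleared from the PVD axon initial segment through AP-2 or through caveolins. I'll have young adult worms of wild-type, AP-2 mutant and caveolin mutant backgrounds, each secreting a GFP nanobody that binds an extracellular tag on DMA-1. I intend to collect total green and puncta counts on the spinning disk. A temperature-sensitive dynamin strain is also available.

I mustn't wait for a mutant to light up. AP-2 loss lowers both overall green and initial-segment puncta with this reporter, while caveolin loss does neither. Most of the signal is probably receptor already taken inside, so I'll treat green as "has been exposed at some point."

Poorer expression, delivery or nanobody supply could also dim a lifelong mutant. I therefore want a cytoplasmic red tag on endogenous DMA-1, since overexpression sends it into the axon, plus RAB-7 in a third color and worms lacking the extracellular tag. At fixed settings, I'll total punctate and diffuse green separately. Selective loss of endosomal green argues for reduced uptake, provided red signal, cell-body retention and secretion hold steady.

The dynamin worms get 4 hours at 32°C beside wild type. That clears directly tagged puncta from the initial segment, supporting an endocytic origin. Dendritic vesicles can persist under a dynamin block, which doesn't exclude that origin. This evidence is largely qualitative and the difference unexplained, so I'll count regions separately. Wherever puncta remain, I'll verify the block, then examine both colors, RAB-7 and the AP-2 mutant.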